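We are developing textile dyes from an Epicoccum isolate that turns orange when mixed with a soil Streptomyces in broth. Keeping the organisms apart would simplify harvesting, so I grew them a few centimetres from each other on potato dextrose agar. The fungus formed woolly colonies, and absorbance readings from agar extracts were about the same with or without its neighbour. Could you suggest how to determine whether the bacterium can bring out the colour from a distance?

Readings like these arise at the end of a chain in which a bacterial product diffuses through agar, reaches hyphae and switches on pigment. Flat readings can mean that nothing travelled, but they can also come from a colony so thick that each cell may receive too little. Switching to minimal agar is unlikely to be enough, because that also supports dense growth.

The main change is to keep the fungus sparse by supplying food only in small plugs. This is known from one Aspergillus and Streptomyces pairing, without separating density from nutrient effects, so first check that it suits your isolate.

1. Prepare agar containing 0.52 g KCl, 0.815 g KH₂PO₄ and 1.045 g K₂HPO₄ per litre, with no carbon or nitrogen added.

2. Fill a 15 mm well with a minimal agar your fungus accepts, starting with 1% glucose, 10 mM nitrate and any supplements. Grow the fungus alone. It must spread beyond the plug without turning orange from starvation, or this assay is unsuitable.

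3. For paired plates, add an opposing 15 mm well of M79 agar for the bacterium, testing a range of gaps.

4. Start with 1 µL of spores per plug, at 5 × 10⁶/mL for the fungus and 5 × 10⁸/mL for the bacterium. The Aspergillus conditions are about seven days at 30°C, but use a temperature your isolate tolerates.

5. Watch for colour confined to the thin growth facing the bacterium before they meet. If it is faint, lower the fungal density before giving up.

6. Rule out stray hyphae by enclosing the bacterium in dialysis tubing, allowing for a weaker response.

7. Extract a grid of 1 cm squares across both colonies, each in 3 mL of acetonitrile, acetic acid and water (79:1:20). Confirm that this recovers your dye, then compare absorbance at its peak wavelength with its abundance by LC-MS.

Run potato dextrose plates alongside to see whether thinning helps your fungus.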